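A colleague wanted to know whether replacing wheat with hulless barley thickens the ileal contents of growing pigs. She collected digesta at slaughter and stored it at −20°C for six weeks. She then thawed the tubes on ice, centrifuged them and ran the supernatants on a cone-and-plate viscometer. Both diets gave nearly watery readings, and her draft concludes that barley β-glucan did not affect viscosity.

That conclusion is premature, because freezing and thawing can conceal virtually all of β-glucan's thickening. She should split each supernatant, heat one portion in a sealed tube at 80°C for 10 minutes, then mix and cool it. Both portions should be measured at the same temperature and shear rate, and both reported. The wheat controls need identical treatment, since heating thickens them too. Her diet effect is heated barley minus heated wheat. This shows recoverable thickening capacity, and she would need fresh digesta to estimate viscosity inside the pig.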